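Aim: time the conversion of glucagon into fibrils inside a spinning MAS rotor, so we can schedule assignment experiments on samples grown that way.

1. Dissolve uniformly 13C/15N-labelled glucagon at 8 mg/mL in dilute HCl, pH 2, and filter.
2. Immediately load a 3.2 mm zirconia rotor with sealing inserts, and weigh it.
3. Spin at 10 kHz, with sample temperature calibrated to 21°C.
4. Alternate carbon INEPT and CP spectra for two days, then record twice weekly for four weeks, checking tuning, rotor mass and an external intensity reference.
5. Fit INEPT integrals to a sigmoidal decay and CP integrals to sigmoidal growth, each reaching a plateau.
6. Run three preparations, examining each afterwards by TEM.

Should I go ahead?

Spinning makes this rotor an ultracentrifuge as well as an NMR sample holder. At 10 kHz, the inner wall experiences roughly half a million g. Glucagon monomers should develop only a moderate concentration gradient, but oligomers will concentrate outwards and fibrils will pack against the wall, potentially changing both kinetics and polymorph. That would matter if you wanted to describe fibrillation in a still tube. Your assignment samples will grow under the same spinning conditions, however, so it is part of the process you want to time.

The same reasoning covers nucleation on the zirconia, inserts or a trapped bubble, and removal of seeds by filtration. Frictional heating is covered by your temperature calibration, while weighing would reveal leakage or drying. Acid can slowly deamidate glucagon or cleave it beside aspartate, but at 8 mg/mL and pH 2, I would expect fibrillation within roughly hours to days, well ahead of extensive damage at 21°C. That also puts your densest sampling where change is most likely.

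The rotor holds roughly 0.2 to 0.3 mg of peptide, which is modest but workable for integrated one-dimensional spectra with uniform labelling. INEPT reports mobile material and CP reports rigid material, so intermediates may escape both, and the curves need not mirror each other. Fitting them separately accommodates that. Packing at the wall could alter CP amplitude, but scheduling depends mainly on when the signal levels off, and your tuning and reference checks cover instrumental drift. Sedimented nonfibrillar material could also give CP signal, although glucagon readily forms fibrils under these conditions and TEM will check the endpoint.

I would go ahead as planned. I am fairly confident that this will give you a usable conversion time for rotor-grown samples, with the three preparations showing how much scheduling margin variable nucleation requires.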